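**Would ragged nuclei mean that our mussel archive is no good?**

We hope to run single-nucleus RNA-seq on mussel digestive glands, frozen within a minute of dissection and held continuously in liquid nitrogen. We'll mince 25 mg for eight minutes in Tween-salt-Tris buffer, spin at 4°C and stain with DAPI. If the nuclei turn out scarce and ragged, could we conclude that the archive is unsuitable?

**Best answer**

Most people would suspect self-digestion in storage, but prompt freezing and unbroken liquid nitrogen make that unlikely.

I'd look at your reliance on one fairly aggressive processing condition. Recovery often climbs with treatment strength and then falls, so failure can mean excess. Chemists labelling ketones in natural organic matter get nearly as little product from a large reagent surplus as from too little, for unknown reasons. If your detergent and mincing are a similar surplus, you'd be condemning good glands for damage done at the bench.

There is a close precedent. In frozen shrimp hepatopancreas, nuclei come free on thawing in salt-Tris buffer, and Tween-20 can leave them beyond use, probably by attacking them once exposed. Mussels may differ, so test it. Thaw a matching piece in 1 mL of ice-cold buffer without detergent, mince for one minute, pipette for one more, and strain at 40 µm and then 20 µm. Smooth, plentiful nuclei from that piece would clear the archive and implicate the protocol.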